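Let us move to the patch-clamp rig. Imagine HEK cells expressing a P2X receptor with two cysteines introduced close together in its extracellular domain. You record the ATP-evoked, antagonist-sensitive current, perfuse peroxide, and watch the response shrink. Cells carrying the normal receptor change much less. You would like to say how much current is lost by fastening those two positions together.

A quick normalization to wild type could blame the link for too much. Peroxide can inhibit through one unpaired cysteine, and DTT will not rescue that loss. So patch both single mutants too, and try 1 µM copper sulfate for about 40 seconds on fresh cells of all four constructs. Copper can link the pair without inhibiting the controls. You want a change in the double mutant alone that survives washing and reverses with 10 mM DTT. This recipe rests on one ENaC pair, so measure with whichever reagent leaves your own controls quietest.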